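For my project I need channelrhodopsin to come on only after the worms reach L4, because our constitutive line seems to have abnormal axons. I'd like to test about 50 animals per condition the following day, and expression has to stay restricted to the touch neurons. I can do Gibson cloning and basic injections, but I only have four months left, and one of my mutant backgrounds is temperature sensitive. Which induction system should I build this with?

I'd build it with the Q system, induced by quinic acid. It needs no temperature shift, keeps expression cell specific and gives useful induction in about a day. Heat shock FLP or Cre would put your temperature sensitive background at risk.

- Make three plasmids, with QF and its repressor QS each under a touch neuron promoter such as mec-4, and ChR2(H134R)::GFP under QUAS. The worm Q system parts are available from Addgene.
- Try about 10 ng/µl each of QF and QUAS, and 30 to 50 ng/µl of QS, since excess repressor limits leak. Add a marker and carrier DNA to reach 100 ng/µl.
- Keep at least five lines, and choose one with no larval GFP, normal axons and good induction. Cross that array into your mutants so that expression is comparable.
- Move L4s to plates with about 7.5 mg/ml quinic acid, neutralized to pH 6 to 7, seeded with OP50 containing 100 to 500 µM all-trans retinal. Keep them dark at the permissive temperature for about 24 hours, allowing for slower induction at 15°C.
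- Test with 1 second pulses of 470 nm light at about 1 mW/mm², at least 30 seconds apart to limit habituation. Include controls lacking quinic acid and lacking retinal.

Allow three weeks for cloning, four for lines and pilots, and three or four for crosses, leaving about six for experiments. Fifty animals per condition is easy to pick from an array line, so skip integration.

Alongside this, inject a plain mec-4 driven ChR2 at 1 to 5 ng/µl. The abnormal axons may simply reflect overexpression or the old line's insertion site, so this could give you a healthy backup, although it won't be restricted to late stages.

If the Q lines are leaky or weak by week seven, doxycycline induction with the worm Tet/Q hybrid system is the next option, and it also works at constant temperature.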